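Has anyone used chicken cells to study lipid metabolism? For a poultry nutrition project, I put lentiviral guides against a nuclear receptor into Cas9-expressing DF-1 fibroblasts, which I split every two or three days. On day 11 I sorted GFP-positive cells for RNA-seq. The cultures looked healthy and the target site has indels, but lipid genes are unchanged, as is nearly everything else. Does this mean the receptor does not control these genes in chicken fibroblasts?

Best answer: You cannot tell until you have looked sooner. In proliferating knockout pools, expression can shift strongly at days 3–5 and return to baseline by around day 7. The receptor-null cells might compensate, or be diluted by GFP-positive neighbours that kept a working copy. Either way, the flask looks healthy and indels remain detectable.

Dilution alone matters a lot. With a null fraction f and an r-fold effect, you measure about 1 − f + fr. A fourfold reduction reads as a 30% drop at f = 0.4, but under 8% at f = 0.1.

Transduce again and prioritise day 4. The timing comes from mouse cells and other labs' findings vary, so check it in DF-1 by adding days 2, 3, 5 and 7. Run three guides, generous replication, and non-targeting and safe-locus cutting controls at every harvest. Measure frameshifts and, if you can, receptor protein, because a stable protein delays the response.

Use the first day with changes that reproduce across guides and transductions. Meanwhile, say that day 11 may have missed an earlier effect.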